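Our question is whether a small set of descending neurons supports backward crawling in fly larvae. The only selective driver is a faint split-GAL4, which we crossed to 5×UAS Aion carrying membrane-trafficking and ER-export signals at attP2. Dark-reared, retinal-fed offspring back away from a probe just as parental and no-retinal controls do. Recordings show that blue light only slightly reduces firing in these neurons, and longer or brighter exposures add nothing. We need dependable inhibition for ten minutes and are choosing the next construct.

Most people would reach for a stronger vector, and the origin of the response shows why that is right here.

The light-induced conductance is G = N × g × p, where N counts surface channels, g is the conductance of each, and p is the open fraction. Since extra light adds nothing, p is already near its ceiling. The opsin fixes g, which leaves N. That depends roughly on driver strength, vector output and the efficiency of surface delivery.

Trouble can arise when efficient trafficking and heavy expression together disturb neurons before illumination. This is why 5×UAS is the sensible first choice for such a construct. These larvae, however, behave like their controls in darkness. There is no sign of excess, and inhibition is inadequate, so expression should go up.

1. Put the same insert into a 20×UAS vector at attP2 and keep the driver. Do not expect exactly four times as much protein, because output need not scale with UAS number and the backbones differ in other ways.

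2. Leave the targeting signals unchanged. Kv2.1 soma targeting helps in rat neurons but cannot be relied on in larvae.

3. Give the new line the routine dark comparison with parental and no-retinal controls, running the old line alongside. If a defect appears, exclude light leaks and reduce expression.

4. Start with 460 nm at 0.08 mW/cm² for 30 seconds, and confirm by recording that firing falls. Open channels accumulate, so dim light can suffice.

5. Test duration. With p(t) ≈ p(0) × exp(−t/τ) and τ near 15 minutes, about half the opened channels remain open at ten minutes.

6. In separate animals, reset immediately with 595 nm at 7 mW/cm².

Use the stronger line once it shows a normal baseline, clear inhibition across the interval and recovery after reset.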